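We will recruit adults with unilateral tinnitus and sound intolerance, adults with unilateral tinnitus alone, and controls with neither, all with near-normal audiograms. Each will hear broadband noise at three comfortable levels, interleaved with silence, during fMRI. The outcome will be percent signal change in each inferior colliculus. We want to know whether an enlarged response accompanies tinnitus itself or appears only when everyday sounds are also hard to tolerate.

A collicular response is an average over chosen voxels, and the choice can alter a group comparison. A tinnitus excess obtained with individual outlines and per-condition voxels can lose significance with a template and fixed voxels. The outline is probably the larger influence, so we will examine it first.

A rater unaware of group will trace each colliculus. Within both the tracing and a template outline, we will keep the top 10% of voxels from each participant's F-test of all sounds against silence, and calculate percent change from those voxels' baseline. One statistical model will estimate tinnitus alone minus controls, and tinnitus with intolerance minus tinnitus alone. Then, leaving the outline unchanged, we will reselect the top 10% at each sound level.

We will compare effect sizes and confidence intervals, because an almost unchanged estimate can cross the significance threshold. Clearly conflicting estimates will be reported together as method-dependent, and imprecise ones as provisional. We will firmly link an enlarged response to tinnitus or intolerance only if that contrast holds under both outlines and both selection rules.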